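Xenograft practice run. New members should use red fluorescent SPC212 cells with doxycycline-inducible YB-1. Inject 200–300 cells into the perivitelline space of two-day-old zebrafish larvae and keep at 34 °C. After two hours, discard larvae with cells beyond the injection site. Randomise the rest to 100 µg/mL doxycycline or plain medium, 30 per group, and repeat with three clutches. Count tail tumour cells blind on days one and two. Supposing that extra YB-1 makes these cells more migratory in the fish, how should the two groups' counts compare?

The tail count measures how many cells leave the injection site, enter the circulation and lodge at a distance. Discarding larvae with early spread removes those in which cells were injected straight into the blood, so both groups begin with empty tails. Randomising afterwards balances graft size and placement. Doxycycline should raise YB-1 within roughly the first day, giving the induced cells a growing advantage in getting away from the graft.

Only one group receives doxycycline, and 100 µg/mL is far above the roughly 1 µg/mL used for induction in a dish, so it is fair to ask whether the drug itself could alter spread. The bath concentration is not what the graft sees, however. Uptake into larvae is limited, which is why high bath doses are used to switch on tetracycline-regulated genes in fish. The direction matters too. Doxycycline's familiar side effects, inhibition of matrix metalloproteinases and mitochondrial translation, would tend to reduce invasion and growth. They might trim an increase, but they are unlikely to create one. To cancel it, they would have to be strong at the graft within just two days, and nothing here gives us reason to expect that. The prediction therefore stands.

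Expect wide scatter between larvae, with some empty tails in both groups and a few larvae carrying many cells. Record a count for every larva, including the zeros, and compare groups within each clutch before combining the three runs. The size of the difference cannot be predicted from the design alone.

The doxycycline group should have more red tumour cells in the tail, on average, than the plain-medium group. The difference may already be visible on day one and should be clearer by day two.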